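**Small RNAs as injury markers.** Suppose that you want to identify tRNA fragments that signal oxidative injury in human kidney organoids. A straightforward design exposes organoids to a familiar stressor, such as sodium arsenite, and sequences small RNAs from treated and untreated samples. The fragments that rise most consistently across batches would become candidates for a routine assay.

A fragment induced by an oxidant need not report oxidation. In U2OS cells, arsenite-induced halves persist despite the antioxidant N-acetylcysteine (NAC), while menadione-induced halves are abolished. Peroxide alone yields scarcely any. An arsenite screen could therefore select markers of another process, and a peroxide screen could miss halves altogether.

Because laboratories disagree on these responses and organoids may have their own, run a pilot before sequencing. Try vehicle, 100 µM menadione, 500 µM arsenite and 1 mM hydrogen peroxide for two hours, each with or without 5 mM NAC. Regard these borrowed doses as provisional. Since NAC may capture menadione directly, also test menadione with a non-thiol antioxidant, avoiding ascorbate because that pairing produces peroxide. Measure viability and blot for 5′ tRNA-Gly-GCC halves, retuning dose and time if organoids die or the pattern shifts.

Sequence the treatment that gives NAC-sensitive halves in viable organoids, together with its antioxidant controls, and advance the fragments that both antioxidants suppress.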